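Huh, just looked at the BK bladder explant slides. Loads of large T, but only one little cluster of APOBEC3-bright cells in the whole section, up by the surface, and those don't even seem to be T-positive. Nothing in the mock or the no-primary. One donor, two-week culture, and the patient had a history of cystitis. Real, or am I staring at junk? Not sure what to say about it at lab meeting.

It's probably real, and you've likely harvested early. APOBEC3 tends to lag behind large T, appearing around three weeks, mostly in T-negative neighbours of infected cells being extruded, probably through interferon. One focus can't exclude cystitis, though, and your no-primary doesn't exclude primary antibody sticking to damaged surface cells.

1. Check the adjacent H&E for inclusions, extrusion, inflammation or a fold, adding CD45 because leukocytes can be APOBEC3-bright.
2. Repeat the co-stain on neighbouring sections with VP1 and an isotype control. Signal in intact cells around departing VP1-positive ones argues against junk.
3. Score three deeper levels of both infected and mock blind, since one mock section could easily miss a rare cluster.

Fix your next donors around day 21, though timing may vary. Expect more clusters, only in infected tissue.

At lab meeting, I'd say, "Infection worked well. There's one APOBEC3-bright, apparently T-negative focus in one donor with previous cystitis. It may be a bystander response starting, so I'm testing day 21."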